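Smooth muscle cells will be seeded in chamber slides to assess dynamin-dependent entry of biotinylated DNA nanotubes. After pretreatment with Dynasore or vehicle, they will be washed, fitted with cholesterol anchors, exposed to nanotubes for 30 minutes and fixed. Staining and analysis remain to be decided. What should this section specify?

The drug has an opportunity to affect more than the step under test, and side actions merge with intended ones. Thus valinomycin, added to free an enzyme from an opposing voltage, can also inhibit it and conceal the gain. Here, weaker attachment would instead magnify dynamin's apparent role.

In endothelial cells, such pretreatment lowers binding of even anchored DNA spheres along with uptake, for unknown reasons. Your system may differ, but provide for both falling:

1. Saturate external tubes with one streptavidin colour, permeabilise, and stain with another.
2. Divide each background-subtracted signal by its vehicle value.
3. Titrate tubes on vehicle cells, plotting internal against surface signal.
4. Report impaired entry only if treated cells fall beneath this curve.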